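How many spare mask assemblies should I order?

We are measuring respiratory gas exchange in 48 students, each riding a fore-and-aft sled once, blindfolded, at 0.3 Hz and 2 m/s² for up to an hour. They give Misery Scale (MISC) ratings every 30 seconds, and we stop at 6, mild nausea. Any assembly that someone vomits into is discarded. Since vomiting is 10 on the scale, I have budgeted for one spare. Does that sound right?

Budget for about twelve, and reconsider the masks, because vomiting into one risks aspiration.

MISC puts symptoms in order without saying how long each lasts. Under sustained motion, someone can go from 6 to retching or vomiting within half a minute, even after a long steady spell. Nearly all your riders are likely to reach 6.

Expected cases equal participants multiplied by risk. For single sessions stopped at 6, plan on roughly 6–25% retching or vomiting, which gives 48 × 0.06 ≈ 3 to 48 × 0.25 = 12. Use the upper figure for supplies, cleaning and consent.

If faces must be covered, treat vomiting as intolerable and stop at the first rating of 5 or higher, or at 4 if avoidance matters more than data. These cutoffs are untested, so still use quick-release masks. Have riders signal changes immediately, and never continue because their ratings look stable.

The range rests on thin evidence from young, fairly susceptible people. Pilot your rule, keep recording after the sled stops, and lower the cutoff if needed.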